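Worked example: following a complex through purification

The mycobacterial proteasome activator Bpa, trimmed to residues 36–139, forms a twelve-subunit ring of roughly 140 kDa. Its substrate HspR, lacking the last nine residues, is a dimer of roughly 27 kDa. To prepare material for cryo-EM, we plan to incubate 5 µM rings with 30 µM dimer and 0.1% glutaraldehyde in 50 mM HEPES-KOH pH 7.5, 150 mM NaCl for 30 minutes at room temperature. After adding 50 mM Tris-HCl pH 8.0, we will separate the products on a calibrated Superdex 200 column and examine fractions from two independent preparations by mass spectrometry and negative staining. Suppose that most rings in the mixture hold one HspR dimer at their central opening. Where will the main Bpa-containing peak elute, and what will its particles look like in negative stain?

One ring plus one HspR dimer has a mass of roughly 140 + 27 = 167 kDa, well within the separating range of Superdex 200. That is only about 20% more than the empty ring, and a centrally bound substrate adds little to the hydrodynamic radius, so the two should elute close together.

Glutaraldehyde could undo this prediction if it joined rings into stacks or aggregates, moving the peak towards the void volume. At 0.1%, or about 10 mM, there is ample reagent, but linking two particles also requires them to be in contact. The mixture contains only about 1.5 mg/mL protein, and rings at 5 µM are roughly 70 nm apart, many times their own width. Separate rings meet briefly, whereas subunits and bound substrate remain side by side, so links within a complex are strongly favoured. Tris then quenches the reaction, and the column separates out the minority of larger products.

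The simple prediction therefore holds. Expect the main Bpa peak near the position of a 160–200 kDa standard, roughly 12–13 mL on a 24 mL column. It will overlap or slightly precede empty Bpa and run well ahead of the excess HspR dimer. Negative staining should show mostly separate, single rings roughly 10 nm across. In top views, many will have extra density partly filling the central opening, although HspR is small enough that this may be clear only in class averages.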